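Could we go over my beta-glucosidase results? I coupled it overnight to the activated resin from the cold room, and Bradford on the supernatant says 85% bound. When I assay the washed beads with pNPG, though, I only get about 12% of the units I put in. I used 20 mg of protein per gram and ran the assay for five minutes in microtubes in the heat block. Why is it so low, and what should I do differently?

My best bet is that much of the enzyme is active but starved of substrate. Beads settle quickly in an unshaken heat block, and at 20 mg per gram a fast enzyme can consume pNPG before it reaches the bead interior. I'd check these in order.

1. Poor mixing or substrate depletion is the easiest to fix. Repeat with a few milligrams of beads in 1 to 2 mL of prewarmed 5 mM pNPG, shaking at about 1,000 rpm. Take bead-free samples every minute into sodium carbonate, read at 405 nm, and use the linear portion below 10% conversion. A higher rate per milligram means the assay was at fault.
2. Diffusion inside the beads may still limit the rate. Gently crush a portion and assay again, as a clear increase points to this. The fix is a lower loading or smaller beads.
3. Coupling may have inactivated the enzyme, especially at alkaline pH. Hold free enzyme in coupling buffer overnight and assay it. If it loses activity, use a milder pH or couple for two to four hours in the cold. If it survives but crushed, lightly loaded beads remain poor, suspect the attachment itself.
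4. The 85% may overstate how much enzyme stayed on. Bradford counts all protein and misses anything later washed off, so assay the supernatant and washes for activity. Old activated resin can hydrolyse and merely adsorb protein, so check its age and try a 1 M NaCl wash. Replace it if activity comes off.

For the next attempt, couple at 1, 5 and 20 mg per gram side by side, with the free enzyme control. If recovery climbs as loading falls, diffusion is your limit. If it stays near 12% even with good mixing, switch chemistry or try ionic adsorption on an anion exchanger. Also check that resin shaken with p-nitrophenol doesn't remove the colour, since some supports bind it and make good beads look poor.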